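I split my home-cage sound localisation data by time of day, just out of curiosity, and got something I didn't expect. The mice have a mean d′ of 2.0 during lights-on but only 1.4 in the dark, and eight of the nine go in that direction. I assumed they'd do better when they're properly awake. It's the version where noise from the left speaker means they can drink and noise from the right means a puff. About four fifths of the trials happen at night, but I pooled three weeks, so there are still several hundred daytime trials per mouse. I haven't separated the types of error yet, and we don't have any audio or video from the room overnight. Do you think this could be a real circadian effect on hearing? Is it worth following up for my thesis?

It could be, since the cochlea has a circadian clock, but first check why they visit. Mice often dart through without trying to drink, which scores as a miss on safe trials and lowers d′. That may or may not be commoner at night, so plot visit durations for each phase. If there's a distinct peak of brief, pokeless visits, drop all visits that short, using one cutoff for both speakers and phases. Report d′ both ways, since some quick exits are real avoidance.

Split the errors too. Extra night misses suggest casual visits, so also compare day and night trials matched for time since the last drink. Extra false alarms suggest impulsiveness or crowding. If both rise, suspect masking by cage activity and record a night's audio. Also check each week separately, in case learning distorts the pooling.

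Eight of nine deserves that afternoon of analysis. I'd only give it thesis time if the gap survives, starting with self-initiated sessions in a quiet box at both phases.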